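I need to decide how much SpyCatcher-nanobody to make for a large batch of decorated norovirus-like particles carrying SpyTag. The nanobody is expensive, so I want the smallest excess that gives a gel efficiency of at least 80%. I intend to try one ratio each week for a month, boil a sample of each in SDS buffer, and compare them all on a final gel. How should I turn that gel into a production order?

Collecting boiled samples for one comparison gel is the usual approach, but it would bias your order. With SpyCatcher and these particles, prolonged storage after SDS denaturation inflates apparent coupling. That finding comes from practical lab work and not from published measurements. Conjugate formed in storage runs at the same position as conjugate formed in the reaction, so an inadequate ratio could pass and leave your large batch underdecorated.

Change the schedule so that nothing waits after boiling.

1. Set up all the ratios together, using the incubation time and temperature intended for production. If you must spread them over a month, give each week its own gel.
2. Have the gel in the tank before you heat the samples, and load as soon as heating ends.
3. Calculate each efficiency as conjugate signal divided by the sum of the conjugate and uncoupled tagged capsid signals.

Choose the lowest ratio that reaches 80% on these freshly run lanes. Multiply it by the moles of tagged subunit in your large batch, and order that amount of nanobody fusion.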